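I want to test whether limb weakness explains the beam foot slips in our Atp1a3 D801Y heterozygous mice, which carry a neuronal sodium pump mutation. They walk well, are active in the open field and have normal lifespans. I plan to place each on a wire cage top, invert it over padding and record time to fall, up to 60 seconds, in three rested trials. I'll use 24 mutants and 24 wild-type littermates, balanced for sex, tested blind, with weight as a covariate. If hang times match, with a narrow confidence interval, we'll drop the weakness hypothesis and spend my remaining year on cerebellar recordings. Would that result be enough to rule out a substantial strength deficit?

What I will actually record is whether a mouse can support its own weight, and for how long, up to a minute. To drop the weakness hypothesis, I need to be sure that a substantially weak mouse would score differently from a normal one.

Littermates, sex balance and blinding cover background and handling bias, the covariate addresses differences in load, and rest limits fatigue between trials. Poor coordination, dystonia or jumping could shorten hangs without any weakness, but that would mainly complicate a difference, and my decision rests on a match.

So could real weakness give a match? Hanging by four paws takes only enough force to hold body weight, and a healthy mouse can typically pull several times that. If a wild type can exert three times its weight, a mutant that has lost a third of its strength still exerts twice its weight. It can also hook its limbs around the wires and let strong forelimbs cover for weak hindlimbs. Healthy mice often hang for minutes, so one that would fall at 90 seconds and one that would fall at 300 both score 60.

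My mutants walk well and are active, so I expect many of them to reach the cap along with the controls. The confidence interval would then be narrow because I stopped the clock at the same value for nearly everyone. Neither 24 mice per group nor adjustment for weight recovers what the cutoff discarded. I would have excluded severe weakness, while a moderate deficit that might matter on a beam remained possible.

A longer cutoff would spread the scores, but it would still mix strength with endurance, technique and willingness to hold on. A grip meter gives force on a continuous scale, and I could test the same animals in a few days. Clumsy grasping might lower that reading too, but matching forces would be good evidence against a substantial deficit.

Matching 60-second hangs would therefore not be enough. I'll measure peak grip force instead, forelimbs and hindlimbs separately, with the same blinding and weight adjustment. I'll fix the smallest deficit that matters beforehand, say 15%, and move to cerebellar recordings if the intervals exclude it.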